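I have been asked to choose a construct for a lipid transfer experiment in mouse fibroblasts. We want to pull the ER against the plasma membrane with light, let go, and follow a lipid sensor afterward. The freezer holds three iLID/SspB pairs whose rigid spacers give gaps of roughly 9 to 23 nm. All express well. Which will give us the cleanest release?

Release curves come from whole membrane patches coming apart, which takes much longer than the photoswitch's relaxation. Longer rigid spacers build larger patches sooner, lose them more slowly and leave more behind. Arguing that short tethers concentrate their partners and grip longer would give me the reverse ranking.

I will therefore start with the shortest, checking that our transfer protein can enter its narrow gap. At matched expression and light, I will compare recovery half-times and (plateau − baseline)/(peak − baseline) for contact area. The evidence covers few lengths, so I must measure the margin here.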